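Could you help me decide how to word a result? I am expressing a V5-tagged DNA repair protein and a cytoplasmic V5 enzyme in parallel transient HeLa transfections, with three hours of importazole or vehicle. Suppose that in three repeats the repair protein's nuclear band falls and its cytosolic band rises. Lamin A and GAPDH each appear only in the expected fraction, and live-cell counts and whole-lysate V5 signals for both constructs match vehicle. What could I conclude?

You could read that as ordinary redistribution. The time for caution is when treatment also changes how much tagged protein is present. In transiently transfected human cells, importazole can reduce the signal in both compartments, and a fainter nuclear band then cannot establish an import defect. Laboratories disagree on how totals respond, which is why each system needs a whole-lysate check. Yours would show unchanged totals, and your markers would show clean fractions, so there would be no general decline to correct.

Quantify the blots in the normal way. Using unsaturated exposures, divide nuclear V5 by lamin A and cytosolic V5 by GAPDH. Express each treated value relative to its paired vehicle value, and plot all three repeats. The percentage changes need not be equal and opposite, because the two pools may start at different sizes. Put the lysate and marker panels in the same figure.

Then state that importazole shifts the repair protein from nucleus to cytosol, as expected when import through importin β1 is impaired.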